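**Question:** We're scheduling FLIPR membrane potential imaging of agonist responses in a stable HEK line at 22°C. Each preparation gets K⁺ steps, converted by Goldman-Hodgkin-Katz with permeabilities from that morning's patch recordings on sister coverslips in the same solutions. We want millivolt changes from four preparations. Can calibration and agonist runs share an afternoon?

**Best answer:** Your schedule depends on a fit with some inputs held constant, and wrong constants distort the fitted values. Atomic force microscopists get exaggerated tilts that way, by treating moving molecules as still.

With this dye, borrowed permeabilities can compress the voltage axis, taking the apparent charge from about −0.7 to −1 or beyond and understating responses. Assuming Nernst behaviour where K⁺ doesn't dominate does the reverse.

Both errors need an untested description of the membrane. Yours will be measured in the same preparation and solutions, which is when Goldman-Hodgkin-Katz is appropriate. So yes, use one afternoon per preparation. Allow about 30 seconds for each K⁺ plateau, fit the slope and convert the agonist responses as planned.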